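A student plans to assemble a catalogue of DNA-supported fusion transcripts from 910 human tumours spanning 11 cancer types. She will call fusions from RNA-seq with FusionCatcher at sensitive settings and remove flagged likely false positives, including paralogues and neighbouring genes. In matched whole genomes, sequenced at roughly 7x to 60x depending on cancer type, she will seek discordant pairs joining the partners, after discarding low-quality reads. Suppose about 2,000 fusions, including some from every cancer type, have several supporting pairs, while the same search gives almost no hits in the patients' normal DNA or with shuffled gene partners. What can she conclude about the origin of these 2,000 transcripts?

The useful question is whether any step could join the same two genes in both RNA and DNA without a real rearrangement. Reverse transcriptase can switch templates, and cells can produce read-through or trans-spliced RNA, but none of these alters the genome library. DNA shearing and ligation can create chimeric fragments, and PCR can copy one into apparent multiple support, so her several pairs should be distinct molecules. Alignment can also misplace repetitive reads. To explain 2,000 fusions, however, random chimeras would have to give plenty of hits with shuffled partners, while systematic mismapping or inherited variants should appear in normal DNA. Both controls are nearly empty, so these contributions are probably small.

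Uneven depth is the other concern. At 7x, a rearrangement on one chromosome copy in an impure tumour may yield only one or two informative pairs, and quality filtering can remove those. At 60x, the same event would usually be found. That could substantially distort validation rates between cancer types, but it works by losing real events. It does not manufacture support for those she found, and those are the subject of your question.

She can conclude that the great majority of these 2,000 transcripts arise from somatic genomic rearrangements joining the partner loci, and that such fusions occur in all 11 cancer types. Her catalogue is sound but incomplete. It does not show that unsupported candidates are artefacts or RNA-only events, that cancer types with more validated fusions truly have more, or that any given fusion drives the cancer. Split reads or PCR across the genomic junction would establish the exact structure of any she wants to pursue.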